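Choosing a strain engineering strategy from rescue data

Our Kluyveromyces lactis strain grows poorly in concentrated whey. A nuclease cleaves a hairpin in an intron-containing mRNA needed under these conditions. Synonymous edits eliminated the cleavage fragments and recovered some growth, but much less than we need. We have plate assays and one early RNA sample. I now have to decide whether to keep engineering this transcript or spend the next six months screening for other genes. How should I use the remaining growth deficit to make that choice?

A synonymous allele preserves the protein sequence, but it can change which decay signals the RNA carries. In removing the hairpin you may have added a splice acceptor, allowing the intron's donor to feed transcripts into spliceosome-mediated decay. Some of the deficit you would assign to other genes could therefore come from your own edit. Settle that before funding a screen.

Start with the sequence around the changes. A new pyrimidine followed by adenine and guanine is a candidate acceptor, especially after a pyrimidine-rich tract and a possible branch point. Redesign the codons to avoid it.

Most importantly, build a second strain missing a few codons at the hairpin tip, in frame. Show that its protein is functional and, by northern blot, that cleavage is gone. Better growth in this strain would mean your present figure cannot be trusted.

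Search both strains for new junctions using RT-PCR, with one primer ahead of the donor and the other beyond the edit and native acceptor. Sequence anything unexpected. A nuclear exosome mutant makes unstable products easier to see.

Then put a donor mutation into the parent, the synonymous strain and ideally the deletion strain, since it also abolishes native splicing and may affect nuclear retention. If it does little alone but raises the synonymous strain to the deletion's level, added splicing probably hid part of the rescue.

Repeat across whey concentrations and sampling times, following full-length RNA and intermediates of both routes. Splicing-mediated decay can pause after salt shock and return within an hour, so your early sample could miss it. Severe stress may require blocking both routes.

Finally, measure growth rates with an allele that adds no junctions. The evidence for this bias comes from one budding yeast gene and supplies no correction factor. If a clean allele meets your target, keep it. If a large gap remains after both routes are addressed, a screen is reasonable.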